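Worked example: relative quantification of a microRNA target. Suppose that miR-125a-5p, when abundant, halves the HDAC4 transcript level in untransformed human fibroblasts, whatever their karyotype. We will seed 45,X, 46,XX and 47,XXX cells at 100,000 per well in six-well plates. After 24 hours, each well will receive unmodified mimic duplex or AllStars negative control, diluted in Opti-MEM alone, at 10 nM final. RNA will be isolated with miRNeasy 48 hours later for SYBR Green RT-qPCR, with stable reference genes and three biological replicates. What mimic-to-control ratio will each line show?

A microRNA mimic is a double-stranded RNA of roughly 14 kDa with a strongly negative backbone. To repress a target, it must reach the cytoplasm and load into Argonaute. It cannot cross membranes unaided, so it is normally delivered with a cationic lipid or by electroporation. Opti-MEM is only the medium in which lipid and RNA are mixed, and it has no delivery activity of its own.

Could delivery differ between lines and imitate a karyotype effect? Here it will fail in all three, because no carrier is included. At 10 nM, the little unmodified duplex that fibroblasts take up will be trapped in endosomes and degraded.

The expected HDAC4 mimic-to-control ratio is therefore about 1.0 in 45,X, 46,XX and 47,XXX cells alike, with ΔΔCt near zero. This would say nothing about whether the microRNA regulates HDAC4.

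To see the supposed halving, complex both duplexes with a reagent such as Lipofectamine RNAiMAX, and confirm comparable delivery in each line with a positive-control siRNA. With efficient delivery, each ratio should approach 0.5.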